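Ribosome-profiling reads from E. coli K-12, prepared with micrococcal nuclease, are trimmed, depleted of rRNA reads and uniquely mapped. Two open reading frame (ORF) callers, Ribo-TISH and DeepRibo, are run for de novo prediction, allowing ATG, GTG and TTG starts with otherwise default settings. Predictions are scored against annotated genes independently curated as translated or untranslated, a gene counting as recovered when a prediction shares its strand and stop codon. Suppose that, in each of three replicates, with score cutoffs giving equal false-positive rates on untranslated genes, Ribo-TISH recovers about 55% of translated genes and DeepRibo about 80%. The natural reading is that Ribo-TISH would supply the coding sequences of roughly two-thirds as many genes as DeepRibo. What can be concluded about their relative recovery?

Your comparison handles the obvious sources of unfairness. Both callers receive the same reads, matching false-positive rates deals with their different score scales, and a 25-point gap in all three replicates is unlikely to be sampling noise. The ratio of 55 to 80 is about 0.69, so the arithmetic holds too. DeepRibo could benefit if its training included E. coli genes, which would limit extrapolation to other organisms without changing the counts here.

The next question is what a recovered gene gives you. Sharing a strand and stop codon establishes the locus and reading frame, but a coding sequence also needs the right start. A typical E. coli gene contains many in-frame ATG, GTG and TTG codons, and a prediction beginning at any of them gets full credit, even if it covers only the last fifth of the gene.

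That would leave the ratio intact if both callers chose the right start equally often, but there is reason to expect otherwise. Without initiation-site data, Ribo-TISH relies on three-nucleotide periodicity, which micrococcal nuclease blurs through imprecise, sequence-biased cutting. A short internal stretch with favourable phasing can then outscore the full ORF. DeepRibo combines coverage with sequence around the candidate start, including the ribosome-binding region, so it has evidence about starts that survives this blurring. I would therefore expect more truncated predictions from Ribo-TISH, and your scoring cannot see them. If, for illustration, half its hits had the right start against 90% of DeepRibo's, the ratio for complete sequences would fall to about 0.38.

You can conclude that Ribo-TISH detects about two-thirds as many translated genes by stop codon under these settings. Its relative yield of complete coding sequences is unmeasured and could be much lower. Before making that claim, rescore the existing predictions requiring both start and stop to match.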